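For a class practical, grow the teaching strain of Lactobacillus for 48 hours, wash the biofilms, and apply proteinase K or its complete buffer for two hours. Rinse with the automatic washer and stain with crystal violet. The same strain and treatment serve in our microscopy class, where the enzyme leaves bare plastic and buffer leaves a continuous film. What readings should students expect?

Comments: Uneven rinsing by beginners is taken care of by the washer. Predicting colour after digestion is less automatic, because a partly cut layer may soak up extra dye. Protease and periodate can darken some lactic acid bacterial biofilms, perhaps by loosening cells still tethered by DNA, while DNase lightens them even in salty broth.

Such darkening requires a layer that stays attached. Many biofilms are simply dispersed by protease, and microscopy places this strain, under this very treatment, among them. The ordinary prediction holds.

1. Treat, rinse and stain as drafted.
2. Dissolve the dye, read absorbance and subtract the usual blanks.
3. Expect purple buffer wells and enzyme wells close to background.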